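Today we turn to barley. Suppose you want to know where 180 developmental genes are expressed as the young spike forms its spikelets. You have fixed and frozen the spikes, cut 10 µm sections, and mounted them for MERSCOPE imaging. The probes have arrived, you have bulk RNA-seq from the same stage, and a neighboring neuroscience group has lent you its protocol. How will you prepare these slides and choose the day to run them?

Your borrowed protocol says to wait for transparency, but that day may never come. Protease and detergent leave cell walls behind, which probably explains why young wheat spikes stay visible yet image well. What competes with your transcript spots is background fluorescence, so measure that.

Before hybridization, photograph the autofluorescence at 10× in the DAPI channel and write down your settings. Photobleach in 70% ethanol for 3–8 hours, then photograph it identically, going toward eight hours if it stays bright. Hybridize and embed. Give the sections one day at 47 °C in clearing buffer with proteinase K, followed by one to four days at 37 °C in buffer alone.

On imaging day, look a third time, and bleach for three more hours if the glow is strong. Then stain with DAPI and PolyT. If staining worked, background has dropped and nuclei are distinct, load the slide, however visible the spike remains.

These timings come from limited experience in wheat, so try a few barley sections first and check them against known markers and your RNA-seq.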